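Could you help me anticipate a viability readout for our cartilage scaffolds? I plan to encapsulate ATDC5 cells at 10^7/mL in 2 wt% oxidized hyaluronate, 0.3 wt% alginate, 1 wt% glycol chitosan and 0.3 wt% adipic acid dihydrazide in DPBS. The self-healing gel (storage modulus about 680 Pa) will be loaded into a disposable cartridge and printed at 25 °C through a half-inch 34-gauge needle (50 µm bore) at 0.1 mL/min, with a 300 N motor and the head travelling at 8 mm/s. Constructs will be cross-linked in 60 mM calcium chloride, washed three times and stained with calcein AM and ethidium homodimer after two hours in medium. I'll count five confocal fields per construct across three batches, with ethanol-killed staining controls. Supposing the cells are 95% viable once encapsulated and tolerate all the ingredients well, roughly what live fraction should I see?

With well-tolerated ingredients and a soft, self-healing gel, you would ordinarily expect about 90% live cells.

The needle could undo that. Pushing 0.1 mL/min through a 50 µm bore gives a mean velocity of roughly 0.85 m/s and a wall shear rate around 140,000 per second. Even if the gel thins to 20–50 mPa·s, wall stress is roughly 3–7 kPa, enough to damage membranes. Transit takes only about 15 ms, and plug flow may offer some shelter, but each cell spans about a quarter of the bore and is stretched abruptly at the entrance. Ruptured cells will stain with ethidium at two hours, although completely fragmented ones will escape your count.

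I would therefore expect viability well below 95%, possibly half or less, with the exact figure needing a comparison against unprinted gel. To approach 90%, use a 250–400 µm bore, which cuts the shear rate roughly 125- to 500-fold at the same flow.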